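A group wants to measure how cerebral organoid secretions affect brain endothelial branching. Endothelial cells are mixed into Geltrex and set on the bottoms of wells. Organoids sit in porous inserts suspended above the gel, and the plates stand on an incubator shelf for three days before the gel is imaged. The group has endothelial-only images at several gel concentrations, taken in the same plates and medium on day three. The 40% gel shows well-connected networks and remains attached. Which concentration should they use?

The choice follows from where the measured network forms and what the gel must withstand.

An image of endothelial cells in gel records how well they spread and connect within that material. Dense gel hinders those connections, so such images favor dilute gel. They predict a later experiment to the extent that its cells face the same task.

That prediction fails when an organoid is embedded in a floating droplet and shaken for weeks. There, degrading gel delivers the cells to the expanding tissue, where they can form networks despite connecting poorly in gel alone. The droplet must also survive handling. Those two facts make 80% the starting point for such cultures.

Here, the inserts keep the organoids apart from the endothelial cells, so there is no tissue surface to reach. The gel rests on a well bottom and is never collected or shaken. The network inside it is itself the outcome. The existing images therefore measure the relevant behavior, and 40% is the right choice.

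1. On ice, combine two volumes of Geltrex with three volumes of cell suspension, keeping the lot, final cell density and volume used for the existing images.
2. Dispense into the wells and set for 30 minutes at 37°C.
3. Add the same medium throughout, and randomly assign organoid-containing or empty inserts.
4. Leave the plates still for three days, then confirm that the gels remain attached.
5. Image fixed positions and measure coverage, junctions per unit area and free ends using identical settings.
6. Average the fields within each well. For each independent organoid batch, calculate the effect as mean junction density with organoids minus mean junction density with empty inserts.

Report the average of those batch differences with its confidence interval. It estimates how sharing medium with organoids changes branching in this gel.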